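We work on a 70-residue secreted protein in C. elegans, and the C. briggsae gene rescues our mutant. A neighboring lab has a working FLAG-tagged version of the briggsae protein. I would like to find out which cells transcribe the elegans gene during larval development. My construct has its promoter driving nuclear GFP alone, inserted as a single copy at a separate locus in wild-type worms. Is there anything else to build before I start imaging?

You can start imaging. A tag that works on one ortholog may inactivate another when it stays attached to the small mature protein. Your GFP is made separately and the secreted protein is unaltered, so there is no fusion whose activity needs testing.

Synchronize the worms, image each larval stage at fixed settings beside nontransgenic controls, and identify positive nuclei with cell markers. Check the pattern by in situ hybridization, since a promoter fragment can omit regulatory elements. Report the result as the sites of transcription.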